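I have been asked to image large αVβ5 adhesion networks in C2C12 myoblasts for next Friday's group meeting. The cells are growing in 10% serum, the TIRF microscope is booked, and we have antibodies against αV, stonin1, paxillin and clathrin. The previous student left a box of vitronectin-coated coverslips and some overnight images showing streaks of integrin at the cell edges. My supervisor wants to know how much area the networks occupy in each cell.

Time is my constraint. Vitronectin binds αVβ5, but it gives focal adhesions at one day and large networks only around day ten. Fibrillar collagen I should give networks within three days, so I will use that.

On ice, I will mix eight volumes of rat-tail collagen I (3–4 mg/mL), one of 10× DMEM and one of 10× reconstitution buffer, giving 26 mM bicarbonate, 20 mM HEPES and a pH near 7.4. After spinning at 9,000 g for 3 minutes at 4 °C, I will spread it on chilled coverslips, very thinly because TIRF reaches only 100–200 nm. They need 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂. I will seed them wet and fix after 48–72 hours.

What should I count? I want interconnected structures with αV and stonin1 but no paxillin. Clathrin would miss most of their area, so I will measure it separately.

Collagen's speed advantage is not well quantified, so the leftover coverslips can serve for comparison at 24, 48 and 72 hours.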